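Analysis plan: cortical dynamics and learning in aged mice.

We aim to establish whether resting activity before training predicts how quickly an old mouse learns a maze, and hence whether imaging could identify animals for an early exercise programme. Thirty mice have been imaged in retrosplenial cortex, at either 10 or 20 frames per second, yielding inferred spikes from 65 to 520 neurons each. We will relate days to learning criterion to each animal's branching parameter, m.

The prediction is only meaningful if m is comparable between mice. Multistep regression tolerates randomly missed spikes, but a fixed neuron subset summed into slow frames can bias it downward, severely below roughly 100 neurons. If frailer mice give fewer cells, using every cell could manufacture a link with learning. We will therefore settle neuron count before opening the maze scores.

1. We will sum spikes into A(t), regress A(t+k) on A(t), and fit r_k = b·m^k. Lags will cover a common duration of several autocorrelation times, τ = −Δt/ln(m), where Δt is the frame interval.

2. We will reject recordings as nonstationary if adding an offset more than halves the squared residual, the two τ estimates differ by more than twice the smaller, or a straight line beats the plain exponential. Clearly decaying curves will not be rejected merely for a nonsignificant mean r_k.

3. For every mouse, we will refit many random subsets at several sizes and plot m against count. This is essential because the rough threshold rests on one model. If all curves are flat throughout, we will keep every neuron.

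4. Otherwise, we will fix one count where the curves level off, provisionally at least 125. Mice below it will be excluded, and their maze performance reported. We will not reduce everyone to 65, since the bias also varies with the true m.

5. Each mouse's predictor will be its mean m over repeated draws at that count, regarded as a probable lower bound, especially if its curve is still rising.

6. We will express all values per 100 ms using m_ref = m^(100 ms/Δt), then regress days to criterion on m_ref.

7. Because count matching has not itself been validated, we will require the association to survive other counts, including one restoring excluded mice. Time-shuffled data must give slopes near zero.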